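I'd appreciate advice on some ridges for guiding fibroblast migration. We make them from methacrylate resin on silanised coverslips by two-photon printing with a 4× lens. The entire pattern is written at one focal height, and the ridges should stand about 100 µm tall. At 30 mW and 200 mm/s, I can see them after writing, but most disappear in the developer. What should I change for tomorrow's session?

Most people would raise the power or slow the scan, and here that is right. Those remedies disappoint in tall stacks whose layers are too far apart, where the spacing may need to be about a fifth of what single-layer height suggests. Your pattern occupies one plane, so it has no joins between layers to fail. Treat it as underexposure. Write a grid of ridges at increasing powers and several lower speeds, develop it, and measure what remains. Pick a setting comfortably above the survival threshold that gives ridges close to 100 µm.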